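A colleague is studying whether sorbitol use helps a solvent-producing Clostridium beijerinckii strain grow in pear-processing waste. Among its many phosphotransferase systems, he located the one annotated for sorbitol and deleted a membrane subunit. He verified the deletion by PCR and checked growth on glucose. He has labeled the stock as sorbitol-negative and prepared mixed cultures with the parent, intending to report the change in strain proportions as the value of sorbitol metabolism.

The label goes beyond his evidence. Another phosphotransferase system may import sorbitol and supply the intact enzymes, in which case an even competition could hide a useful pathway.

He should first incubate washed cells with sorbitol as sole carbon source for about 72 hours, including parent and no-carbon controls. He should also calculate each strain's growth-curve area in broth with sorbitol divided by its area without. If the mutant fails to grow on sorbitol and its ratio is within replicate variation of one, he can keep it.

If use continues, he should delete the sorbitol-6-phosphate dehydrogenase gene in frame, provided it has no likely substitute, and repeat both tests. That block may trap sugar phosphate. A ratio below one calls for titrating sorbitol toward a dose that benefits the parent without inhibiting the mutant.

After confirming glucose growth and complementation, he can compete the strains on another carbon source with and without sorbitol, dividing the final mutant-to-parent ratio by the starting one. Any remaining inhibition means the result combines sensitivity with lost nutrition.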